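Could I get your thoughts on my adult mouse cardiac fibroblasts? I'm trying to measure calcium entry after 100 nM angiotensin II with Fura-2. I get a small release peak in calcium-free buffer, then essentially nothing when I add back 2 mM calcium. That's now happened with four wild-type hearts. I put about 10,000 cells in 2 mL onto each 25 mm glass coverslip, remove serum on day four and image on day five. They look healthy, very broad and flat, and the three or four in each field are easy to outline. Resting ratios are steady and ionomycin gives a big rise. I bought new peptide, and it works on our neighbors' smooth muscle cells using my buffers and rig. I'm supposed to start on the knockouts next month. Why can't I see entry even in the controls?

My best bet is that your cells are too sparse and have become myofibroblasts. Stiff glass and several days in serum also encourage this, and very broad, flat cells fit. Sparse adult mouse cardiac fibroblasts release less calcium with angiotensin II and can lose measurable entry by day five. You're seeding at most 20 cells/mm², and I'd aim above roughly 300, as a working target rather than a sharp threshold. Your neighbors' result clears the peptide, buffers and rig.

With the next heart, compare your current protocol against the same cells in a small, dense patch:

- Pre-plate in a flask, changing the medium after two hours. Trypsinize the next day and resuspend at 1,000 cells/µL.
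- Put 10 µL on a dry coverslip, keeping the drop under 6 mm across. Allow one to two hours for attachment in a humidified incubator without letting it dry, then gently add 2 mL.
- Remove serum and image on your usual days. Work inside the patch, avoiding its sparse rim, and draw small regions within touching cells.
- Try one coverslip with angiotensin II in normal calcium to look for a plateau.

Count nuclei per area and stain spare coverslips for smooth muscle actin, since positive stress fibers would support conversion. Dense patches should be largely negative.

Meanwhile, test your current cells with 1 to 2 µM thapsigargin in calcium-free buffer for ten minutes, followed by 2 mM calcium. Run a DMSO control.

- If release and entry are both strong, the entry machinery works and angiotensin signaling is weak.
- If release is small, the stores may be draining before stimulation. Shorten the calcium-free wash to one or two minutes.
- If release is strong but entry is absent, check that the add-back fully replaces any EGTA, then look at STIM1 and Orai1 expression.

If dense cultures still respond weakly, try imaging on day two or three, or 1 µM angiotensin II, then culture with a TGF-beta receptor inhibitor or on soft hydrogels. Thapsigargin is a good fallback if your question concerns store-operated entry, but it can miss receptor-operated channels. Settle this before using knockouts, then match density and culture day between genotypes, since slower growth could mimic an entry defect.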